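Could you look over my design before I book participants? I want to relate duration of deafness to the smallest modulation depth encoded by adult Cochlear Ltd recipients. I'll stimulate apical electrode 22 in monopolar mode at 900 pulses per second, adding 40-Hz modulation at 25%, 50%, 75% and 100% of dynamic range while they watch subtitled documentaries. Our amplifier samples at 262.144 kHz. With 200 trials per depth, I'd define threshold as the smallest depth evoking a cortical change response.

Add the steady-state response, the brain's ongoing activity at the modulation rate, to your scoring of those same trials. Under your conditions, adults usually lack a detectable change response at your three lower depths, while most show steady-state activity at 50% and 75%. Your definition would set encoding thresholds too high.

First, take the mastoid contralateral to the implant, referenced to Cz. Bridge each pulse with a straight line from 100 µs before onset to 900 µs after, and exclude the top 5% of trials by peak-to-peak amplitude.

Next, use Hotelling's T² at 0.05 on both the modulated segments' complex 40-Hz Fourier coefficients and the onset waveform, low-passing only the latter at 14 Hz.

Then rule out surviving implant artifact in every participant. At full depth, record 300 epochs lasting 1.024 seconds apiece at each of 34, 37, 40 and 43 Hz. Regress unwrapped phase lag in degrees on frequency. Slope/360 should be 0.030–0.050 seconds, whereas artifact has almost no delay.

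Pilot 100% and 50% in a few people who confirm hearing the change. Anyone lacking both neural responses needs behavioral testing. If only the steady-state response holds up, an unproven but sensible first choice is to report its shallowest significant depth as an upper bound on encoding threshold, so start there.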